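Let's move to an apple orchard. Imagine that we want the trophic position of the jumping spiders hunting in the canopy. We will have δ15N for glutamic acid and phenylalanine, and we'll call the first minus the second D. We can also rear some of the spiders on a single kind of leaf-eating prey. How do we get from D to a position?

Most people would try TP = 1 + (D − β)/7.64, with β at −8.4‰ for C3 plants. But streamside wolf spiders and long-jawed orb weavers appear to add much less than 7.64‰. Counting their step separately, provisionally at 1.89‰, gives TP = 2 + (D − β − 1.89)/7.64, three quarters of a level higher. For orchard spiders we need to check, so subtract the prey's D from the reared spiders', using several replicates. Near 2‰, adopt the second equation. If it's ambiguous or near 7.6‰, present both.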